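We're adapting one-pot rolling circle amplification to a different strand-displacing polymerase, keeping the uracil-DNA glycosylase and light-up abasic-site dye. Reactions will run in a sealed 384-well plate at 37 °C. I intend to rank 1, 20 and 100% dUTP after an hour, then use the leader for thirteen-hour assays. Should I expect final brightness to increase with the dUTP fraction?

That expectation assumes that more input keeps helping right up to the limit, and that an early lead lasts. Yields often pass through a maximum instead, as the drawbacks of excess catch up. Bifidobacteria, for example, can grow to a lower final density on plenty of milk sugar than on a moderate supply, although the explanation is unknown.

Read dUTP for sugar and final fluorescence for density. More uracil creates dye sites sooner, but closely spaced dyes probably quench each other and loosen the duplex in which they shine best. Your ranking could therefore discard the best long-run condition, and make the new polymerase seem poor.

In the established version of this reaction, the order flips with time. High fractions are brightest for around 100 minutes, and fractions below about 2% are brightest after extended incubation. I'd suspect that your 1% wells will start last and finish first, but another enzyme could shift or remove the crossover.

Settle it by recording 0, 0.5, 1, 2, 10 and 100% for thirteen hours, with the sum of dUTP and dTTP unchanged. Subtract the 0% trace and compare the last readings. Extend the range downward if the smallest nonzero fraction leads, then confirm your choice and its neighbours in full-length replicates.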